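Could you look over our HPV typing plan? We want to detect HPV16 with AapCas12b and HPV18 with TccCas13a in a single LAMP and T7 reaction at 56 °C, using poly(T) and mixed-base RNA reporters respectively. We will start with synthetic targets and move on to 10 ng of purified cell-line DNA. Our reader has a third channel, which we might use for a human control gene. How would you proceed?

Begin with each synthetic target alone at 1 ng/µL in the full mixture, plus a no-target tube. Once activated, AapCas12b can cut the mixed-base reporter, making HPV16 look like a double infection. Laboratories differ on whether this shows up.

If HPV16 lights the RNA channel in your hands, and still does with TccCas13a omitted, give HPV18 to HheCas13a with poly(U), which AapCas12b leaves intact. Provided that primer and guide screening gets you a usable one-pot HheCas13a signal, the two types will have separate channels.

TccCas13a can then report the human gene. Read that control only in HPV16-negative samples, and let an HPV16 signal itself establish that a sample is valid. TccCas13a also cuts poly(U), so keep that reporter low to limit leakage into the HPV18 channel.

Use 80 nM of each enzyme–guide complex, 4 µM poly(T), 1 µM poly(U) and 2 µM mixed-base reporter. Allow one hour at 56 °C for synthetic DNA and two for your cellular DNA, and repeat the single-target tubes. Make this switch only if the first check implicates Cas12b.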